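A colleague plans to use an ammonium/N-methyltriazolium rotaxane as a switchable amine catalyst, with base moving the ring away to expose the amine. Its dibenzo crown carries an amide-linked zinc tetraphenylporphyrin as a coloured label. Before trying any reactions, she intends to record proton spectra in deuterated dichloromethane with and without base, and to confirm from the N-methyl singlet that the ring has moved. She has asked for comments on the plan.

The customary test looks for an upfield move of the N-methyl singlet, and it would reject this compound even when it switches properly. With this porphyrin on the crown, deprotonation sends the methyl roughly half a ppm downfield. The upfield rule comes from porphyrin-free shuttles.

She should build the test around three signals that respond mainly to charge and to hydrogen bonding with the crown. After base, the triazolium C–H should lie about 1.5 ppm further downfield, its neighbouring CH₂ about 0.7 ppm further downfield, and the CH₂ groups on either side of the ammonium about 1.2 ppm further upfield. All three keep their normal behaviour when the porphyrin is present, though the ring position inferred from them has not been verified by a separate technique.

I would also add a spectrum after reprotonation. If the three signals conflict or fail to come roughly back, she has yet to confirm reversible switching. If they move together and return, she should accept the switch, downfield methyl included, and begin the catalysis work.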